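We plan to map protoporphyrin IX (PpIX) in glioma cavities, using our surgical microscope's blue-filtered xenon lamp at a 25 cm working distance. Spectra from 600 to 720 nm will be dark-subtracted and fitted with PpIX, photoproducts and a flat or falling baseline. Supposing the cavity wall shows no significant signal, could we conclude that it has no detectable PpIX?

**Best answer:** Your baseline's direction is decided before the data arrive. If an imposed feature is wrong, the quantities still free have to compensate. Polymer physicists meet this when a film flattens on a slippery coating: forbid slip in the model, and the extra speed gets reported as low viscosity.

Your forbidden contribution is lamp light that leaks through the filter and reflects off tissue. It rises with wavelength, survives dark subtraction and can exceed the falling autofluorescence. Your fit would respond with wider uncertainties and probably too little PpIX, whose main peak lies in the window's shorter half. You could therefore miss a detectable signal.

Refit each pixel with the background b₀ + b₁(λ − 660)/60, letting b₁ take either sign and keeping fluorophore amplitudes nonnegative. Check for structured residuals in normal tissue. Then call PpIX detected wherever its amplitude exceeds that pixel's 99.99% confidence half-width. If the wall still fails that test, report PpIX as undetected, along with the local uncertainty.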